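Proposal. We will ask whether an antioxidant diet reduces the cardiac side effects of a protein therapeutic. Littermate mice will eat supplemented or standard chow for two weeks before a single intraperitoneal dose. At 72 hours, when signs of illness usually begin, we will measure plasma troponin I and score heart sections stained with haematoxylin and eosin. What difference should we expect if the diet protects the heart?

Review. The comparison rests on one reading taken long after the stimulus. Large and small responses look alike once both have died away. In monkey blood cells, for instance, interferon is detected by trapping it inside the cells, and trapping it too late makes a strong but short response appear absent.

Troponin is the perishable evidence here, and 72 hours may be too late to catch it. You could find little difference between diets and discard one that works. Cardiac markers can climb while mice seem healthy, then return to control values by the time they sicken, despite lasting damage. The probable reason is that leakage dwindles while clearance continues. The stained sections are a weak fallback, as they can look normal even when markers are high.

This does not happen everywhere: depending on the lab, troponin may subside after 36 hours or remain clearly raised at 48. Please check it first in mice on standard chow. Unless that pilot points elsewhere, compare the diets at about 24 and 48 hours, with a 6–8 hour group if affordable and vehicle controls at every time.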